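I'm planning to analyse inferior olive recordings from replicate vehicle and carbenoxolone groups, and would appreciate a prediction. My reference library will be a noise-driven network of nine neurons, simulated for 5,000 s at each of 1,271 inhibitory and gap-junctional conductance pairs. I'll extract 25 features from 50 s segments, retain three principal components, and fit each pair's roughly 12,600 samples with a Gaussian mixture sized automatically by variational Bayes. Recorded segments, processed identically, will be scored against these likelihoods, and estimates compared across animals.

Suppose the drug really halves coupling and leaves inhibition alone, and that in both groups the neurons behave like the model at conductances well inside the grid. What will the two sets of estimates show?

Let's follow the halved conductance through to the final estimate. It first becomes less current between neighbours, which changes synchrony and firing patterns. Here we meet a possible diversion: inhibition also weakens effective coupling by shunting that current, so some of the drug's effect could be assigned to increased inhibition. For that to take over, the two conductances would have to move the features in almost the same direction. But inhibition also acts directly on excitability and firing rate, which gives us a way to separate them.

Next we cut the activity into 50 s segments and compress 25 features into three components, leaving behind slow fluctuations and low-variance feature combinations. Could coupling be left behind too? It would have to contribute very little to the library's variation, which is unlikely when it is one of only two parameters being swept. At roughly one spike per second, each segment gives us only about 50 spikes per neuron, so we should expect noisy individual estimates that sharpen when combined within an animal.

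Then the components become likelihoods. Nonlinear firing can produce curved or multimodal clouds, and a mixture may miss their finer structure. To change our conclusion, though, that error would have to make distant conductance pairs consistently outscore the correct neighbourhood. We have 900 non-overlapping neuron-segments per pair, so the 12,600 samples cannot all be independent, but that is still reasonable coverage for a flexible mixture in three dimensions. Under your assumption, the recordings fall mostly in the well-sampled parts of those clouds, and the grid edges won't clip the estimates.

So we should see the carbenoxolone animals centred at roughly half the vehicle group's gap-junctional conductance, with similar inhibitory conductance in both groups. Single-segment estimates will overlap and show some trade-off between the parameters, but the comparison across animals should recover a selective fall in coupling.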